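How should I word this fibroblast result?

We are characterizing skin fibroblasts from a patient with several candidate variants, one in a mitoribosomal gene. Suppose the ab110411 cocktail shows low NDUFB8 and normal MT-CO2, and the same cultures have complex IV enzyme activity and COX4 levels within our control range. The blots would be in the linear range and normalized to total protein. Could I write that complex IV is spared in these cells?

Look first at the enzyme activity. If it is normal, as you describe, then yes, you can call complex IV spared in those fibroblasts, because you have measured its function directly. Normal COX4 from the same cultures supports that reading.

The time to hold back is when the claim rests on MT-CO2 alone. In skin fibroblasts with partial loss of the mitoribosomal protein MRPL42, that band looks normal while COX4 and complex IV activity are both low. The cocktail then makes a combined deficiency pass for a defect of complex I only. Your cocktail blot would look much the same, but you would already have the two measurements that distinguish the cases, and both would agree with MT-CO2. There is no reason to suspect a hidden deficit or to buy antibodies against more subunits.

Show the activity values and control range beside the blots so that readers can see the basis for your statement. Then write, "In the patient's cultured fibroblasts, NDUFB8 is reduced, whereas complex IV is spared, with normal enzyme activity and normal COX4 and MT-CO2 levels."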